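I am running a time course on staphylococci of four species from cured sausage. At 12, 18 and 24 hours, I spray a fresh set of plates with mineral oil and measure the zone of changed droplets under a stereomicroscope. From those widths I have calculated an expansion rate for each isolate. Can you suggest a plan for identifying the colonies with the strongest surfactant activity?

Expansion rates still depend on movement across agar, so they can underrate a species whose surfactant stays near the colony, possibly through poor solubility. Nobody knows how common this is, so check every isolate with an extract. Vortex an unsprayed colony in 500 µL of sterile water for 10 seconds, place 20 µL on Parafilm, and measure the drop after one minute beside water and 1% SDS controls. Wider drops mean more recoverable activity. Rank the colonies on that, and report the zones separately as reach. A slowly expanding zone may surround your most active colony.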